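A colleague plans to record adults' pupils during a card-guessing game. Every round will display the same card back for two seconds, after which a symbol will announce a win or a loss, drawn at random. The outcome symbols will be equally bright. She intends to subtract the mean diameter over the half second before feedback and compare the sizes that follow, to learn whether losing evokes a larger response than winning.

Keep the planned comparison of size against the pre-feedback baseline. A different measure is needed in Stroop tasks where cues announce how much a good response will earn after a fixed wait. Larger stakes then steepen dilation, which a slope from −700 to +300 ms around the target detects and pre-target size against a pre-cue baseline misses.

Here, every round looks identical until a random outcome appears. Anticipation cannot differ systematically between wins and losses, so the baseline gives both a fair starting point. She should run the analysis as written.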